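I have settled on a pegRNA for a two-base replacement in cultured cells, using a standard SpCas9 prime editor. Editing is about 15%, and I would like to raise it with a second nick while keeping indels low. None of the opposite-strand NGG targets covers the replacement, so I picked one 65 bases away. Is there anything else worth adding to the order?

Yes. Rescan that strand of the edited sequence for NAG PAMs, which SpCas9 recognizes weakly but sometimes well enough. Keep guides whose protospacer includes your replacement, ideally within ten bases of the PAM, or whose PAM it creates. Set no minimum nick distance. These guides nick mostly after editing, whereas your distant guide permits simultaneous nicks and hence more indels. Test them first. Support for NAG guides is limited, and an inactive guide also looks clean, so require better editing than the pegRNA alone, with acceptable indels. Hold your distant guide in reserve.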